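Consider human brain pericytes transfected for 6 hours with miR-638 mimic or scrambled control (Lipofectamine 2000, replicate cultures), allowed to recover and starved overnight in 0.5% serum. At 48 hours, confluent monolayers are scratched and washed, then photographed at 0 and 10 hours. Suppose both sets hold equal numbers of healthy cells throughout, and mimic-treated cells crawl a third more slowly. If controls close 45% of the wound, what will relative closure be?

I picture a pericyte at the wound edge. It met the lipid reagent two days ago, recovered, and spent the night in low serum. Now its neighbours are torn away, the debris is washed off, and it polarises and crawls into the gap. Control cells go through the same sequence.

Could the mimic leave fewer living cells to fill that space? That would imitate slow migration, but both sets have equal numbers of healthy cells throughout, so neither death nor unequal division explains a difference. The mimic should still be active at 48 to 58 hours, and the slower crawling is given anyway.

I also wonder whether the cells run out of room, letting the slower ones catch up. With controls closing only 45%, the edges remain well apart. A brief shared pause after scratching shortens both journeys in the same proportion, so for similar starting widths, closure should track speed.

I expect mimic-treated cells to close about 30% of the wound, giving a relative closure of about 0.67, or 67% of control, which reflects their slower migration.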